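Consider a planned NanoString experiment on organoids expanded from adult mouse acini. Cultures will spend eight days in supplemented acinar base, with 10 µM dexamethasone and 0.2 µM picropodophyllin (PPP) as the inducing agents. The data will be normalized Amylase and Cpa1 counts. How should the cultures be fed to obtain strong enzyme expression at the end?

Counts track the mRNA present at lysis, so for either gene:

Day-8 level = day-4 level × fold change over days 4–8.

Cultures treated alike through day 4 share the first factor, leaving only the second to separate them. That factor is large once both drugs are removed. It is smaller if they stay, since late dexamethasone lowers both transcripts and late PPP lowers Amylase. Uninterrupted dosing thus yields less, whatever the mechanism.

Therefore, treat for four days, change to fully supplemented base without either drug, and count on day 8.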